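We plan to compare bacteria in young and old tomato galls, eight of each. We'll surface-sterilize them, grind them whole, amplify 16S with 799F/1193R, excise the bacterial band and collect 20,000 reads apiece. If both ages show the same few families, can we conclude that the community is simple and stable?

Your bacteria will be a tiny minority in material carrying similar genes. When a count has a fixed total, any background that gets in displaces the target, and rare members vanish first.

Here that background is chloroplast and mitochondrial DNA. Labs get mixed results with your method: almost no host reads in poplar and olive, but sometimes over 90% in tomato galls. You might have only a few hundred bacterial reads, making both ages look simple and alike.

Before concluding anything, sequence a pilot and classify the reads. If host dominates, add blocking oligos to the first PCR, matched to the rRNA genes of the organelles you find, with 3′ C3 spacers to prevent extension. Blocking both can raise the bacterial share about twentyfold in galls. Check your own gain on three extracts with and without blockers, then sequence until the bacterial rarefaction curves flatten.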